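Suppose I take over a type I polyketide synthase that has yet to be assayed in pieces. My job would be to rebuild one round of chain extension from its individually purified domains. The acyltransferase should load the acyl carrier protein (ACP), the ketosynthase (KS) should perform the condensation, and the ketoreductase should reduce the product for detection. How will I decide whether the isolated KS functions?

Writing "inactive KS" after a single blank could put the blame on the wrong protein. The dismantled duck synthase ApPKS makes condensation product with *E. coli* ACP and none detectably with its own, even though its own is loaded. Whether mine has that quirk is an open question, so I'll assay the two carriers side by side.

They need equal concentrations of holo-ACP, the form able to carry substrate, and controls with KS omitted or inhibited by cerulenin. I also need mass spectra showing loaded carrier and starter-primed KS. If either is lacking, I'll start by trying added active acyltransferase or enzymatically preloaded ACP.

Then I can interpret the outcome. Product with the bacterial carrier alone demonstrates one condensation, provided replacing the KS catalytic cysteine with alanine abolishes it. It won't tell me the natural rate or final product. No product with either means checking the ketoreductase on both acetoacetyl-ACPs, then suspecting my KS fragment and turning to intact enzyme. Product with the native carrier settles the choice, and I'll use it from then on.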